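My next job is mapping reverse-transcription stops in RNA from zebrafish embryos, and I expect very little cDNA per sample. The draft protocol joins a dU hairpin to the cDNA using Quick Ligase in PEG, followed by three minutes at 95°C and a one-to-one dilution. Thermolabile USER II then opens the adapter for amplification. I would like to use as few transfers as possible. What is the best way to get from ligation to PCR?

Keeping everything in one tube is tempting, but USER II cuts only about a tenth of ligated product in that heated, diluted mixture. The reason isn't known. Seeing free adapter vanish in fresh buffer would give me false comfort, since that happens anyway.

I'll first take a fixed-length oligo through my ligation and heating. I'll try enzyme alone, enzyme with 1× CutSmart, and column cleanup followed by enzyme in CutSmart. Each gets a matching undigested lane on a denaturing gel, and cleavage is one minus the digested-to-undigested ratio of the ligated band.

For cleanup, I'll top up 10 µL of ligation with 40 µL of water and elute from an RNA Clean & Concentrator in 10 µL. Each 5 µL gets 3 µL of water, 1 µL of 10× CutSmart and 1 U of enzyme in 1 µL, for 15 minutes at 37°C. The combination should open about 85%. The usual 10% column loss applies to picomoles of roughly 100-nt product, so I'll measure recovery at my trace input.

Unless a direct option cuts well, the embryo samples get the column and CutSmart.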